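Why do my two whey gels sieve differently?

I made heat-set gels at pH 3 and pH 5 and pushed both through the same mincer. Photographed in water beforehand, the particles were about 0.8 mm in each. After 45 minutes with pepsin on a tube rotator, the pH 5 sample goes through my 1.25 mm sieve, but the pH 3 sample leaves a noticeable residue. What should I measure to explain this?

Best answer: Results like these arise when sticky pH 3 fragments join into clumps that a rotator cannot break, while pH 5 fragments stay free. Undigested particles spread in water understate what reaches your sieve.

Digest an additional tube, empty it gently into a dish and photograph it at once, undiluted. Tilt to see what holds together, and size those objects whole, with watershed off: d = 2√(area/π). Compare the area share above 1.25 mm with your retention. Then disperse and reshoot. Oversized objects falling into undersized fragments indicate clumping. This check is not yet validated, so replicate it.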